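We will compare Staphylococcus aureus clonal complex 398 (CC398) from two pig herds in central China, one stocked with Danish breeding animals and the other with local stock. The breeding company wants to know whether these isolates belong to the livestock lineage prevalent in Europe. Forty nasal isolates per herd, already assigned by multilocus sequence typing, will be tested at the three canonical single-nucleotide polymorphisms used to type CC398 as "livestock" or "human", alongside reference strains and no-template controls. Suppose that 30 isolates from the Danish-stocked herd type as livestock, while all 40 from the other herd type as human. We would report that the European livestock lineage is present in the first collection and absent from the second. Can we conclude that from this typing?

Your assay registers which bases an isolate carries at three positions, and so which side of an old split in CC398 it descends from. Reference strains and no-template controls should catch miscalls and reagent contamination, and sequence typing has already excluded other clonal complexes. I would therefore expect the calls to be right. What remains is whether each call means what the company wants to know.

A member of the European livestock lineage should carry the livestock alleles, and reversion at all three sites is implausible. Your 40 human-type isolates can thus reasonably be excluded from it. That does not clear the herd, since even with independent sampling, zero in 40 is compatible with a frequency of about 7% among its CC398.

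Your wording is confined to the collection, however, and every isolate in it has been tested, so that sampling limit does not affect the claim.

For the 30 positives, the issue is whether a livestock call identifies the group the company has in mind. The canonical polymorphisms were selected to distinguish the livestock lineage that predominates in European pigs from the rest of CC398, so the assay and the request refer to the same group. Your isolates are already confirmed as CC398, and an unrelated branch is very unlikely to have acquired all three alleles independently. Finding the lineage in a herd founded with Danish animals is also unsurprising, although the assignment does not depend on that history.

Finer resolution would matter if you were tracing these bacteria to a particular shipment, or asserting that the human-type isolates had recently come from people. You propose neither. Whatever hosts the second herd's strains are adapted to, they remain outside the lineage in question.

The typing thus supports both halves of your statement. Tell the company, as planned, that 30 of the 40 isolates from the Danish-stocked herd belong to the European livestock lineage and that none of the 40 from the other herd do.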